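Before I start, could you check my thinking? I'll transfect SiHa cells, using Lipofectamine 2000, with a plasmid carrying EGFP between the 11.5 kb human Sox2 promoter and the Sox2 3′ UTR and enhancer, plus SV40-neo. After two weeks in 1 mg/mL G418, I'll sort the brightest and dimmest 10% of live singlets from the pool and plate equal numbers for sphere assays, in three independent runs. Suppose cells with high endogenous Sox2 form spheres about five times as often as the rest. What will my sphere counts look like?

The main thing to weigh is how closely EGFP will follow endogenous Sox2. In a G418-selected pool, brightness also depends on copy number and integration site, and some dim cells will have kept neo while breaking or silencing the reporter. To erase your result, those effects would have to leave the two fractions with almost identical proportions of Sox2-high cells. That seems unlikely with the extended promoter, enhancer and 3′ UTR driving expression and only the extreme tenths being compared. Pooling many integrants also makes it unlikely that one odd clone determines the outcome.

Some dilution is likely, though. As a rough illustration, if 60% of bright cells and 5% of dim cells are Sox2-high, their relative sphere-forming rates would be 3.4 and 1.2, a ratio just under three. Staining or blotting the sorted fractions for Sox2 will tell you the actual enrichment.

I would expect the bright fraction to give clearly more spheres in each run, roughly two to four times as many as the dim fraction, approaching fivefold only if the separation is very clean. The dim wells should still contain some spheres. Your plan should detect the difference, while somewhat understating its true size.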